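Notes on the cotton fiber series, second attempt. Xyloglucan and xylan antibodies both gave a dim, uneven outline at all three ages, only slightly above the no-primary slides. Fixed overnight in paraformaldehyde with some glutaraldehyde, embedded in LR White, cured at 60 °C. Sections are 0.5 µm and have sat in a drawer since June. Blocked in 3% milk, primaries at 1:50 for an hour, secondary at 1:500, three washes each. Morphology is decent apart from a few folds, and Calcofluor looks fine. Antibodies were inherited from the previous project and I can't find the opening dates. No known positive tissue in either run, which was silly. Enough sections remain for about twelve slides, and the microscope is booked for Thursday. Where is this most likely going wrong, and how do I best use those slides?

My best bet is little accessible epitope, with tired antibodies next. Cotton xyloglucan sits mainly in the thin primary wall, where pectin can mask it, and xylan is scarce anyway. Both antibodies being dim also makes the shared secondary suspect. Fixation and section storage are less likely.

I'll use six slides from one age first. Three get xyloglucan antibody at 1:10 overnight at 4 °C: untreated with the old secondary, untreated with a borrowed, proven secondary, and unmasked with the proven one. Two get xylan antibody under the same conditions, untreated and unmasked, and the sixth is an unmasked no-primary control, all with the proven secondary. Secondaries go on at 1:100, after I check that they match the primaries' species and class.

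For unmasking, I'll use 0.1 M sodium carbonate for an hour, then pectate lyase at about 10 µg/ml in CAPS buffer, pH 10, with 2 mM calcium chloride for two hours. Hand sections of mature Arabidopsis stem will provide positives for both antibodies.

Improvement after unmasking means masking, while improvement with the borrowed secondary condemns mine. A blank stem with the proven secondary means replacing that primary. Bright stem xylem beside dim, unmasked cotton suggests little detectable xylan.

I'll try for a quick look by Tuesday, leaving six slides for Thursday: three ages with each antibody. If the positives fail, I'll save them.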